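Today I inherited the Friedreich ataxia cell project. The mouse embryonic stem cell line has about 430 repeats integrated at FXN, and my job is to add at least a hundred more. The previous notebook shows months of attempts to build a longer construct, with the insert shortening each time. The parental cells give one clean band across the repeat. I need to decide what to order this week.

I should order wild-type Cas9 protein and one guide cutting unique sequence about 15 bp from the tract. Nicking feels gentler and expands C9orf72 repeats, but it may yield nothing at FXN. A full break should leave most tracts intact while adding roughly 100–240 repeats in about 3% of clones. I will electroporate the ribonucleoprotein without a donor, screen 200–300 colonies by PCR against the parent, and confirm larger products with long reads. That rate is poorly established and results vary between labs, so I will check it on my first plate.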